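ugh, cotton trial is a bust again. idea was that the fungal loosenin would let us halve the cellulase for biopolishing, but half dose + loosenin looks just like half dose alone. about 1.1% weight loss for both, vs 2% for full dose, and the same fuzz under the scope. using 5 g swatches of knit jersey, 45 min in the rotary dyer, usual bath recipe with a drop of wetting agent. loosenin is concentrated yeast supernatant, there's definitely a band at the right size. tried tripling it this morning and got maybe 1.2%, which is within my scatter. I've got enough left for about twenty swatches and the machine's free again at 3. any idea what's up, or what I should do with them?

My best bet is that the loosenin does too little in 45 minutes to replace that much cellulase. Your half and full doses separate nicely, so the trial works, and the flat result on tripling argues against simply adding more. It may need a head start, your bath may not suit it, or it may be inactive, since a band only shows that protein is there. I'd use the 3 o'clock slot to give it its best chance and keep over half the stock.

Start soaking swatches now, for as long as you have, at about 30°C in just enough 50 mM acetate, pH 5, to cover them. Wet them out and rinse them first so you can omit the wetting agent, which could interfere, especially if it's anionic. Give two swatches double-dose loosenin, two the same amount boiled for 15 minutes, and four buffer only. That costs eight standard doses. Empty-vector supernatant is a better control than boiled, if you have it.

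At 3, move each swatch with its liquor into a separate pot and make up your usual bath without wetting agent. Add full cellulase to two buffer swatches and half to all the rest. If the machine has only one bath, run the treatments in turn. Dry and condition everything together before weighing, since 0.1% is just 5 mg and moisture easily shifts that. Score the fuzz blind over a folded edge.

If live loosenin reaches around 1.5% or more with less fuzz, and boiled doesn't, spend the rest confirming that and shortening the soak. If both improve, suspect something else in the supernatant.

If neither moves, stop using swatches. Soak a few loose yarns overnight in live or boiled prep, look for swelling, then compare sugar release with dilute cellulase. No difference means I'd make a fresh, buffer-exchanged batch, while a difference means it's active but too weak for this process. Either way, try half cellulase for 90 minutes, which is your likeliest route to the saving.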